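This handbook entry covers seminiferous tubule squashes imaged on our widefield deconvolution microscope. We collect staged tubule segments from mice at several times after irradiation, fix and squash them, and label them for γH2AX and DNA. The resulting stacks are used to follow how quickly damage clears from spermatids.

1. **Include peanut agglutinin at about 5 µg/mL.** Squashed spermatids retain acrosomes, which anti-γH2AX may bind, imitating unrepaired damage. No-primary slides and sex-body staining cannot expose such binding.
2. **Image channels sequentially, with single-stain controls, and read individual planes.** Bleed-through and projections both create false overlap.
3. **Look for γH2AX following the acrosome in unirradiated tubules at each stage.** This check matters most, because the cross-reaction remains unverified and round spermatid findings vary between labs.
4. **Mask only stages that show overlap.** Expand the acrosome outline by the measured blur and remove it from the nuclear region. Masking other stages needlessly discards chromatin.
5. **Count foci in round cells and measure mean intensity above background in elongating cells.** Match steps across time points, since steps 9–12 have physiological γH2AX.
6. **Repeat any masked analysis with no mask and with a broader one.** Persistent signal that vanishes on masking may be acrosomal. Report lost volume and unscorable cells.
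7. **Verify differences with another γH2AX antibody and a comet assay.** One antibody alone cannot establish breaks.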